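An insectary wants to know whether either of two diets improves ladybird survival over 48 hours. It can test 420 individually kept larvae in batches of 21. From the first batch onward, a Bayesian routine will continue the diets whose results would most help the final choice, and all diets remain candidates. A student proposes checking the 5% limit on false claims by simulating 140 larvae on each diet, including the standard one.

**What would the student's quick check get wrong?**

It would probably understate familywise error. The routine drops arms by expected loss, so a diet can leave for looking convincingly good and then win on that uncorrected estimate. Dropping an unlucky standard diet would flatter both rivals. This explanation is untested, but simulating with and without dropping will show any inflation. Keeping 420 larvae and the same final rule is no guarantee.

**How should the design be repaired?**

Use the student's simulation to establish adequate power and some room below 5%. Then simulate equal survival with dropping, always using 420 larvae. Try first looks at 21, 42, 63 and so on, until no more than 5% of runs declare any improvement. The wait may be a substantial share of the experiment. Recheck power there.

**When can early stopping be added?**

Add it once that first look is settled. Stop when another batch's expected gain in the probability of choosing correctly is at most a cutoff. Select the largest cutoff preserving error and power, then verify it with independent simulations.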